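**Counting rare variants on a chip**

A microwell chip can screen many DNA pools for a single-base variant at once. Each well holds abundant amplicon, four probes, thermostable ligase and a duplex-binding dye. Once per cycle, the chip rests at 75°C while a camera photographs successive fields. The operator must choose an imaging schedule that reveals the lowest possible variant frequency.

Longer imaging promises cleaner signals, but should be counted as ligation time. False joining apparently continues 5–10°C above the probes' predicted melting points, and ten more seconds per cycle may worsen detection and quantification roughly threefold.

Use the briefest exposures and scan that give reliable readings. Design each strand's pair with one probe melting at 65–67°C and the other at 69–70°C. Because the effect's size is uncertain on chips, compare schedules with frequency standards and about 25 wild-type wells, choosing whichever best separates rare variants from background.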